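Stripe assays are supposed to reveal which neurons respond to a guidance protein laid down in bands. I have been reading that a dose which repels one population leaves another evenly scattered, probably signalling too weakly to stop it, although fivefold more makes those cells gather on the bands. So apparent indifference may only reflect a test pitched for somebody more responsive.

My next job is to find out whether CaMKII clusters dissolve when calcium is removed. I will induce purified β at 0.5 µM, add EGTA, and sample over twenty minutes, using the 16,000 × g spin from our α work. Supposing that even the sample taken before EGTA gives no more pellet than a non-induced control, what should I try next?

My force, like that dose, was picked for the readier responder, and β resembles the scattered neurons. Its clusters largely escape this spin, probably being smaller or looser. I could wrongly decide that there was nothing to dissolve. The difference is that I need to strengthen the collection, leaving the stimulus alone.

I would go to 100,000 × g, where induced β separates from background. After pre-clearing the stock at that force for 45 min, I would spin induced and non-induced reactions for 30 min, all at 4 °C. Once their pelleted fractions clearly differ, I can add the EGTA samples, allowing for the fact that dissolution may continue during so long a spin.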